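Dear student,

A hasty reader, seeing few viral reads from field isolates of avian reovirus and plenty from the culture-adapted control, might blame a botched preparation. Yet that shortfall is normal with simple cleanup. The control, possibly richer in virus, promises too much. What works on a convenient reference can set false expectations for everything else.

Now to your question.

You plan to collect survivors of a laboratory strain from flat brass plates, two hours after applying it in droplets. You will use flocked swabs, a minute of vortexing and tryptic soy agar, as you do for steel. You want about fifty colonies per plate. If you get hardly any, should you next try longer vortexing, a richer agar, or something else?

Your idea of a normal yield comes from a surface unlike the one you are studying, and such ideas err toward their origin. Steel is your flattering control, and brass your field isolate. You could spend weeks repairing a correctly performed protocol, or decide that nothing survives.

On copper, directly pressed film can give 100–1,000 times more colonies than swabs, though on steel they almost match. The likely explanation is that injured cells recover on gel but die from rubbing and vortexing. Brass contains much copper, so I suspect the same, but you must check. Unlike the sequencing problem, this would call for less processing. Longer vortexing might hurt, and changing agar is unlikely to close the gap.

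Try hydrated Petrifilm next. Press and swab separate, equal areas of brass and steel at the same time, plating all the swab liquid. If film's advantage is much greater on brass, collect your survivors that way.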